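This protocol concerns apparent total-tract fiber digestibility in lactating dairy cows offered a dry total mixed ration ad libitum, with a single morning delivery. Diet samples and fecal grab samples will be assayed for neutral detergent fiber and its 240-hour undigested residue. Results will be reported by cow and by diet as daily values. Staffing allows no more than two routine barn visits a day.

Collect feces 12 and 24 hours after feed delivery for three days, and average the two times within cow. If only one visit is possible, use hour 8. The undigested residue in feces, and the digestibility computed from it, tend to reach a minimum 0–4 hours after feeding and a maximum near 12 hours. Either extreme alone would bias diet means regardless of replication, whereas the pair should roughly cancel. As this schedule has limited validation, compare it once with several cows' 24-hour composites, sampled every three hours, and revise it if differences consistently point one way.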